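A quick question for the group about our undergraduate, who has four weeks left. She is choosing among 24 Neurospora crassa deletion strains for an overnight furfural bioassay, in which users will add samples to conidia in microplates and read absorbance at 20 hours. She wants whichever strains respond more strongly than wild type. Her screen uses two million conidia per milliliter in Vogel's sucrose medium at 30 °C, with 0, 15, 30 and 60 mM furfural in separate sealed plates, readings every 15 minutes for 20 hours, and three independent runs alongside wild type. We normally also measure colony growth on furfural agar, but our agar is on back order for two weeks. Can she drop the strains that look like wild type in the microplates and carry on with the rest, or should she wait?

Let's ask what the agar could tell us that would change her choice. Colony growth mainly measures sustained hyphal extension, whereas the microplates capture germination and early growth. A deletion could well affect one and spare the other, so if we were cataloguing furfural tolerance genes, we would keep the negatives. But her users will put conidia in microplates and read them at 20 hours. A strain that is sensitive only on agar would be no use to them, and waiting would spend half her remaining time finding it.

Could the plates hide a strain that really would be useful? Furfural is volatile, but separate sealed plates limit both loss and transfer between doses. Two million conidia per milliliter may detoxify some of it, and sealing may restrict oxygen, so an early delay could disappear by the endpoint. With readings every 15 minutes, though, we would see a delay of even an hour or two if it were reproducible, and one that has vanished by 20 hours would not help the users anyway. A generally slow strain need not fool us either, since we have its own furfural-free growth for comparison.

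What about the doses? They span fourfold, and a strain with twice the sensitivity should behave at 15 mM roughly as wild type does at 30. We could miss it if even 15 mM stopped wild type completely, because every strain would then look alike. Nothing stated suggests that, and her existing wild-type curves will show it directly. Three independent runs might miss a subtle difference, but a response barely distinguishable from variation between runs would make a poor basis for a bioassay.

So she should drop the strains that match wild type across the three runs and carry on with the rest. We can be confident in that choice because her screen measures the response the finished assay will use, and there is no need to wait for agar.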